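Can extra reagent give you less product? It can when chemists tag the ketones in river organic matter by turning them into amines. Labelling peaks at a middle dose, and a large excess yields nearly as little as a shortage. Nobody knows why. The general point is that a feeble result cannot tell you which side of a peak you are on. That brings me to your plan.

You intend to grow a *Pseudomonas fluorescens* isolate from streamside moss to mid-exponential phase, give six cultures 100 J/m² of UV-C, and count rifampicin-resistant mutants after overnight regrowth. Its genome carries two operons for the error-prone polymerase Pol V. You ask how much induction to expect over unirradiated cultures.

Your UV is the chemists' reagent, your mutants are their labelled product, and you have picked one generous dose. You may see little or nothing, and be tempted to call both operons inactive. The likely reason here is that heavy killing removes mutants, while regrowth conceals the loss.

Even strains with several Pol V operons can be UV-sensitive, and an isolate that is silent at 100 J/m² can show around sixtyfold induction at 5. I can't promise that size for yours. Please divide each culture among 0, 2, 5, 10, 20 and 100 J/m², and plate for survival straight away. Extend downward if 2 gives the strongest response or still kills heavily. Until then, enter any negative as "inconclusive; lower doses not tested".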